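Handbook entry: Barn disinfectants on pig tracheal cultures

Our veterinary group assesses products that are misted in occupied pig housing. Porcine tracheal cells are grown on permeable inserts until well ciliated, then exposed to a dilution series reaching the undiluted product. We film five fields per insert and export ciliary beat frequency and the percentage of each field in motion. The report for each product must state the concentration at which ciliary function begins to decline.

Establish that an insert survived before using either of its video results. Largely dead epithelium can show considerable motion at a plausible frequency. Because both figures derive from the same brightness changes, a minimum area requirement cannot reliably catch this.

1. Take basolateral medium for lactate dehydrogenase (LDH), film, wash, measure transepithelial resistance and perform resazurin. Preserve representative inserts for sectioning. Testing the filmed insert matters because its neighbours may fare differently.
2. Compute viability as 100 × (sample − blank)/(vehicle − blank). Use vehicle inserts from the same pig and run, since baseline metabolism varies.
3. Label an insert destroyed if viability is low and high LDH, barrier collapse or histological cell loss confirms it. Begin with 50%, compare with pilot sections, and lock the value. A very lenient limit lets badly damaged tissue through.
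4. Read the assays together, and never exclude for resistance or LDH alone. Living tissue can lose its barrier temporarily, while mild stress can increase resazurin conversion.
5. Withhold destroyed inserts from both the area and frequency fits, even when the footage looks good. They can flatten or reverse a curve and make a product seem gentler. Plot them distinctly and report them as cytotoxic at each dilution.
6. Retain low areas from survivors, as these represent impaired cilia. Enter frequency as not quantifiable unless area exceeds the noise floor and an operator sees beating, because software can assign frequencies to noise.
7. When too few dilutions remain, state the highest no-effect and lowest effect concentrations. A forced curve implies false precision.
8. Plot both outputs against viability and review rebound footage. Refit with 30% and 70% limits and without exclusions. This rule is provisional and comes from limited work in human cultures, so it needs checking in pigs.
9. Compare the effect concentration with those for LDH and resistance, because steady beating does not rule out injury.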